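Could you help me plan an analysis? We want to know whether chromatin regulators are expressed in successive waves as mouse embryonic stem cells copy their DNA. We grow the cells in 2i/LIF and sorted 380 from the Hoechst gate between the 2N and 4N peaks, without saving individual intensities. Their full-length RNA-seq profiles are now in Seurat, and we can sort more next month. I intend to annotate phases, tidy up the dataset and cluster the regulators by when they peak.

The usual approach is to run CellCycleScoring and keep the S calls, but that could discard most of your correctly sorted cells. Seurat assigns G1 whenever both its scores are negative. Scores centered on zero would suggest about a quarter G1, but control genes are only coarsely matched, and in cells like yours G1 can exceed half. The few S calls tend to be early S and the few G2/M calls late S, so filtering would also hide late waves.

Keep those cells, and use next month's sort to build a measured axis. Markers borrowed from another cell system transfer poorly.

1. Collect cells across S-phase, plus G1 controls. Lyse each with carboxylic acid magnetic beads, which retain chromatin, and use the supernatant for full-length RNA-seq.
2. Amplify the DNA and sequence about four million reads per cell. Count reads in 40–80 kb bins, widening them if coverage is sparse.
3. Correct against the G1 controls and call replicated bins with a two-state hidden Markov model.
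4. Calculate a replication score as 100 × replicated bins / analyzed bins, excluding X, abnormal chromosomes and blacklisted regions. Keep cells at 10–90%, since the extremes are hard to distinguish.
5. Fit each gene's log expression against this score with a generalized additive model. Keep genes passing a false discovery rate of 0.01–0.05 with TPM of at least 1 in at least 20% of cells. Expect a few dozen.
6. Build a diffusion map from these markers and check that it follows the score.
7. Order your original 380 cells with the same markers, confirming that Plk1 rises along the trajectory.

Then cluster your regulators by their fitted curves against the replication score. The evidence for the mislabeling covers very few cell lines, so check its extent by comparing default labels with your paired DNA.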